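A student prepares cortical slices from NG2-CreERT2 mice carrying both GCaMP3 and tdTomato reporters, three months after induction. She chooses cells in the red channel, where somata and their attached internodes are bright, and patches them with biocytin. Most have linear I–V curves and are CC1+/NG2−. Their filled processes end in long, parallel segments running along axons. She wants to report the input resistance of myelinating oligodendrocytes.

Most people would begin by classing the linear cells with parallel segments as myelinating and summarizing their resistance. These questions examine that choice.

**Question 1. When would a myelinating label be doubtful?**

It would be doubtful if cells were found by native GCaMP3 fluorescence and staged only by their curves and CC1/NG2 staining. That signal weakens with maturation, favoring differentiating cells, which already share the electrical and marker profile of myelinating ones.

**Question 2. Does that concern apply to her recordings?**

It does not. Although the mice carry GCaMP3, she selected by tdTomato, which was bright in cells bearing internodes. Mature cells were therefore available to her pipette however weak their green signal was. Her fills also show sheaths, which are direct evidence of stage.

**Question 3. How should she proceed?**

She should go ahead with the ordinary analysis. She groups the sheath-bearing cells as myelinating, divides a small voltage step by the steady current change to obtain each input resistance, and summarizes the values by mouse. Her methods should state that tdTomato guided selection.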